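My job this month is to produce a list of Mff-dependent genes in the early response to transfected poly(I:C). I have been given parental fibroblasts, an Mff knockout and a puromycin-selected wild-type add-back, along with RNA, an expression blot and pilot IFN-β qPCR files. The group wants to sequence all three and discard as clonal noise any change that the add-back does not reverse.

That filter depends entirely on the add-back being able to signal. Wild-type Mff in a stable line can be so phosphorylated at its inhibitory AMPK site that IFN-β stays near knockout levels. I would then throw away real targets, including genes downstream of interferon. The expression blot cannot exclude this, and neither could restored fission.

Before submitting RNA, I'll examine the pilot qPCR and measure phospho-Ser146 relative to total Mff in the add-back and parental cells. Evidence for the effect is sparse, but a raised ratio with weak induction would disqualify these samples.

In that case I'll prepare new ones by transient wild-type transfection, with equal empty vector in the controls and unstimulated wells throughout. About a day later I'll transfect 1 µg/mL low-molecular-weight poly(I:C), harvest at eight hours, and recheck phosphorylation and IFN-β. Stable S146A is my fallback if too few cells take up plasmid, although it cannot report normal metabolic regulation.

Only when the add-back clearly outperforms the vector knockout will I use reversal to decide which genes make the list.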